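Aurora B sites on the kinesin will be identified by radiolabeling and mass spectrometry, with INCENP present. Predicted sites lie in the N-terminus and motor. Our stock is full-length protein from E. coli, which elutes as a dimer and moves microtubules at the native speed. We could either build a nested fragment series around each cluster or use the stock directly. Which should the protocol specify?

A recombinant substrate raises the question of whether one part of it might artificially obstruct another. Incomplete or badly folded domains can do this, so that a longer construct underperforms a shorter one. A bacterial fragment carrying part of a kinesin motor can go unlabeled, probably through misfolding, although a smaller piece labels well. Fragment screens therefore need nested pieces before conserved motor sites are abandoned for brighter ones.

This stock, however, has no severed domain, and normal motility shows that its motor is folded. It presents its sites as the working protein does, so a nested series is unnecessary.

1. Incubate the full-length stock with Aurora B and INCENP.
2. Include kinase-dead and no-substrate controls.
3. Identify sites by mass spectrometry.
4. Take conserved phosphorylated sites into mutagenesis, whatever their relative signal.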